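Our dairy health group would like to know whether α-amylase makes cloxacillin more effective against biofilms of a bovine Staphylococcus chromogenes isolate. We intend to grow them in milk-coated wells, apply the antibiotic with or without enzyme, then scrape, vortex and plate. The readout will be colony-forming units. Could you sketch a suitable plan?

Build in a check on clumping. Amylase and DNase I both increase S. aureus counts in plasma clots shared with Pseudomonas. For DNase I, the probable explanation is that one cluster, worth one colony, becomes many separate cells. Your organism also clusters, so the same cheap controls are worthwhile.

Set up wells with buffer, amylase alone, cloxacillin alone and both agents. Count everything from each well, including liquid and rinses, after washing out the antibiotic. Report any shift from amylase alone without deducting it, as it may reflect growth.

If the combination is clearly lower than cloxacillin, the enzyme helps. If it ties or comes out higher, take washed scrapings from an enzyme-free well and split them between amylase and buffer for a period too short for division. Look at both on slides and plate them.

When clumps resist, disperse more forcefully. When they shrink and colonies increase, try a short digestion of all washed samples, check that it harms no free cells, and repeat the comparison with clump sizes matched. When both halves are well dispersed and count alike, take the disappointing result as probably real and set this amylase treatment aside.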